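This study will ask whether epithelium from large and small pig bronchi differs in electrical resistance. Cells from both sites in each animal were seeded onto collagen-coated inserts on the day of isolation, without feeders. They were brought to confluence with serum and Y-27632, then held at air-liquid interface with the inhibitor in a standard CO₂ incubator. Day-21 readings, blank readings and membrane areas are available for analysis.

We will use a standard paired analysis. Incubator oxygen would threaten interpretation if the cells had undergone lengthy expansion, since about thirty passages at 21% O₂ instead of 2% usually leave them unable to stay attached during differentiation. These cells went directly onto inserts, so that history is absent. Each reading will be converted to Ω·cm² by subtracting the blank and multiplying by membrane area. We will average inserts within each site and pig, then report the mean within-pig difference and its 95% confidence interval.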